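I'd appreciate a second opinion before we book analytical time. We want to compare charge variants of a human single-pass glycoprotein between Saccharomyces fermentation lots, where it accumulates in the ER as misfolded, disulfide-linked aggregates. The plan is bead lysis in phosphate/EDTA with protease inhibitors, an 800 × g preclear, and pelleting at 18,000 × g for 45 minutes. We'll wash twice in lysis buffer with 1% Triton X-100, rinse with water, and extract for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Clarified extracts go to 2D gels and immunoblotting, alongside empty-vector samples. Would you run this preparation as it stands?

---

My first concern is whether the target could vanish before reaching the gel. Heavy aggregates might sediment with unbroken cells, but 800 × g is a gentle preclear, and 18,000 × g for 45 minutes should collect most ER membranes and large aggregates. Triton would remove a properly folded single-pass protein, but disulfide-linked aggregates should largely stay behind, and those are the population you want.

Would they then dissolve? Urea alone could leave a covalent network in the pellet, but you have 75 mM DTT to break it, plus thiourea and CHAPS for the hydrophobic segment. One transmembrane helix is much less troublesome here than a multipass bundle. Yet that helix does make these aggregates different from bacterial inclusion bodies, for which a Triton wash is routine. Yours are anchored in the ER membrane, with many chains tied together by disulfides. What happens when the bilayer is stripped away while those links remain?

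The plan alone can't tell me, so here I rely on what has been observed experimentally in such yeast preparations. Triton can turn these aggregates into larger ones that no longer dissolve in reducing urea, thiourea and CHAPS, although the same buffer dissolves them from untreated membranes. Exposed transmembrane segments probably stick together, but that is unproven and the evidence is thin. It need not apply to folded membrane proteins or aggregates without anchors. Your protein, though, is exactly the vulnerable kind, and most of it could stay in the final pellet, leaving you to compare lots on a small remainder.

I would therefore drop both Triton washes. Rinse the membranes without detergent, drain them, and resuspend directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. CHAPS is fine as part of that complete mixture.

Before booking, immunoblot equal proportions of one clarified extract and its pellet, boiled in SDS with DTT, to confirm that most of the target has dissolved.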